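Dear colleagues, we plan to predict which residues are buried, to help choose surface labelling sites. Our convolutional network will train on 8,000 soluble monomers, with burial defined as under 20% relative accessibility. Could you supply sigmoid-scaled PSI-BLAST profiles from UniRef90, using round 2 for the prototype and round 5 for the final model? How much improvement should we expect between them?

Thanks for the request. Your upgrade replaces a summary of near neighbours with one drawn from a much wider circle. That helps only while the added examples still resemble the target in the property of interest. Beyond that, they can drown out better evidence.

Remote homologs often keep the same core, but a position exposed in your monomer may be covered by an extra helix or a partner subunit in theirs. You could see no improvement, or a small decline that leaves you choosing sites with the weaker model.

We can't give a figure for burial. For secondary structure, accuracy can slip with each later round, probably through this sort of dilution, and combining rounds 1 and 2 can beat round 3 by roughly two points. Even there, groups report different outcomes, so your task needs its own test.

We propose delivering all five rounds for a pilot subset, as raw log-odds. These may work marginally better than sigmoid values, and you can easily transform them to compare. Train on rounds 1, 2 and 5 individually, and on rounds 1 and 2 side by side as 40 features. Use the same validation chains and several seeds, and bootstrap over chains. Unless round 5 clearly wins, order just two rounds for the full set and keep both.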